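A control that acts like the treatment conceals part of the treatment's effect. Infected mice given only a DMSO and polyethylene glycol vehicle can have fewer bacteria and less inflammation than mice given saline. A drug dissolved in that vehicle then has less room to show its worth.

Similarly, when pain-responsive neurons are tagged soon after an injection, handling and the needle label cells even in saline controls, blurring the contrast with painful formalin. Neither comparison group is really at rest.

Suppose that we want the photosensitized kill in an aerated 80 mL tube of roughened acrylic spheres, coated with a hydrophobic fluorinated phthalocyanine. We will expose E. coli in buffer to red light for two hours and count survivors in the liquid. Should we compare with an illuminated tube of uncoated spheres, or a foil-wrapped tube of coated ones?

The first choice assumes that a support does nothing, and anything it does will be debited from the result. Like the vehicle and the needle, bare spheres are active. They deplete the suspension, probably through adhesion, so the sensitizer would be undervalued.

Unlike the mouse backgrounds, this one may be missing from the treated group, because the hydrophobic coating can nearly eliminate it. Use the wrapped coated tube, which measures whatever loss remains. That measurement matters because the evidence covers only one strain and coating. Run triplicates at matched temperature, and subtract the dark log reduction from the lit one. Use bare spheres, lit and wrapped, only to find and deduct any additional loss caused by illumination.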